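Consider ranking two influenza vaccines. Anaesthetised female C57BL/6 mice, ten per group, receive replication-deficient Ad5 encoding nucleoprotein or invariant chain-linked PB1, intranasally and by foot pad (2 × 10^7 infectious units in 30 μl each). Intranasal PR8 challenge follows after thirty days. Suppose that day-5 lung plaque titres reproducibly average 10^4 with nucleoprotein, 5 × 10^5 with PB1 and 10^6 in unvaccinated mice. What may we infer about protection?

Let's put the titres on a log scale: 6 for unvaccinated mice, 5.7 for PB1 and 4 for nucleoprotein. That gives us a twofold reduction and a hundredfold reduction, with fiftyfold between the vaccines.

If our conclusion turned out wrong, where would we look? We would go back to vaccination, because unvaccinated mice can't show what putting adenovirus into the lung does by itself. Under anaesthesia, 30 μl reaches the lower airways, and adenovirus can leave alveolar macrophages more responsive for weeks. We could therefore credit an antigen with protection that came from its vector.

How large is that effect likely to be? The acute interferon response should have faded by thirty days. More tellingly, the PB1 mice received the same backbone, dose and routes, plus the invariant chain, and their titres fell only twofold. To explain the nucleoprotein result, nonspecific protection would have to be about fifty times stronger with that preparation. Stocks matched by infectious units can differ in total particles, but such a gap a month later is unlikely. A vector effect could easily account for PB1's small reduction, however, and we would need a matched vector carrying an irrelevant invariant chain-linked antigen to assign that.

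We could also go wrong by treating this as a general ranking of antigens. C57BL/6 mice present a strongly dominant nucleoprotein epitope, and PB1 might be expressed or presented less effectively. That could explain much of the gap and limit extrapolation to other MHC types, but it leaves the measured comparison intact.

So we may infer that the nucleoprotein vaccine controls day-5 lung PR8 substantially better in these mice, very probably through antigen-specific immunity. The PB1 construct gives little protection, if any, on this measure. Nucleoprotein reduces viral load without preventing infection, and these titres alone don't establish survival, durability or protection against other strains.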